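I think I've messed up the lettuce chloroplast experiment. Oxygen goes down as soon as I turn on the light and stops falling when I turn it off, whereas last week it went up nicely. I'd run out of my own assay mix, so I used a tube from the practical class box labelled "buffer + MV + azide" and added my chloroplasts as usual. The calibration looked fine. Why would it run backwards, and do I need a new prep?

Your chloroplasts are almost certainly fine, and you don't need a new prep. MV is methyl viologen, which takes electrons from photosystem I and passes them to oxygen, ultimately making hydrogen peroxide. Azide stops catalase from releasing that oxygen again. Two O₂ are consumed for each one made by water splitting, so oxygen falls whenever light drives electron transport.

To get the upward trace back:

1. Collect the mix as hazardous waste, wearing gloves, because MV (paraquat) and azide are both very toxic. Keep it away from acid.
2. Rinse the chamber, plunger and stirrer thoroughly.
3. Remake last week's mix. If you lack the recipe, a standard Hill mix is 50 mM HEPES at pH 7.6, 0.1 M sorbitol, 5 mM MgCl₂, 10 mM NaCl and 1 to 2 mM potassium ferricyanide.
4. Add about 20 µg chlorophyll per mL from your untouched stock. Make a new prep only if that stock has sat overnight or lost activity.

Today's traces may be usable too. One net O₂ consumed represents four electrons, so the downward slope, corrected for dark drift, measures whole-chain electron transport. Just don't pool it with last week's data, since the conditions differ. For confirmation, 10 µM DCMU should stop the uptake, but do that last because it carries over between runs.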